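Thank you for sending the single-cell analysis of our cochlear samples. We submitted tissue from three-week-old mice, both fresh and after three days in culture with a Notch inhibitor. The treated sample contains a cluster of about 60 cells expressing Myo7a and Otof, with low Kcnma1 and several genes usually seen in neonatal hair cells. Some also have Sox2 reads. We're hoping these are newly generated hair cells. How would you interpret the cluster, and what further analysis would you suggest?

My best guess is that these are pre-existing hair cells that have lost some mature features in culture. Three-week-old mouse hair cells tolerate explanting poorly, and supporting cells at that age respond very little to Notch inhibition alone. Survivors may also regress because millimolar calcium in ordinary medium reduces the resting transducer current that maintains maturity. Gerbil inner hair cells lose BK current and regain an immature potassium current this way, although mouse transcripts may not follow within three days. Low Kcnma1 and neonatal genes could therefore fit either old or new cells, and comparing fresh with treated tissue cannot separate the drug's effect from that of culture.

I would first check inner hair cell markers such as Slc17a8 and Fgf8, alongside Slc26a5 and Ocm for outer hair cells and stress genes such as Atf3 and Jun. A retained inner hair cell identity would favour survivors, with or without a stress signature. Conversion would be more plausible with Atoh1 and Hes6 expression and intermediate cells retaining a coherent supporting cell programme. Check that Hes1, Hes5 and Heyl fell in supporting cells, too. I wouldn't rely on pseudotime, which can connect unrelated populations.

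The Sox2 reads could come from ambient RNA or doublets with supporting cells. SoupX and scDblFinder will help, although doublet filters can also flag true intermediates, so inspect those cells before removing them. It is also worth mapping the cluster against neonatal cochlear and utricular references, because stray vestibular type II hair cells express Myo7a, Otof and Sox2. Kcnma1 is easily missed in shallow data, so compare cells at similar depth.

The most useful next experiment is a three-day vehicle control alongside fresh and treated tissue, with at least three independent preparations each. Whole-mount staining and hair cell counts would be a cheap start. If the same cells appear with vehicle, culture is sufficient to explain them.

To establish new hair cells, you need lineage tracing, for example Sox2-CreER with a tdTomato reporter. Give tamoxifen after about two weeks of age, because neonatal induction also labels hair cells, and verify specificity in uncultured ears. EdU alone would miss direct conversion. For now, I would describe the cluster as hair cells with immature features, of undetermined origin.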